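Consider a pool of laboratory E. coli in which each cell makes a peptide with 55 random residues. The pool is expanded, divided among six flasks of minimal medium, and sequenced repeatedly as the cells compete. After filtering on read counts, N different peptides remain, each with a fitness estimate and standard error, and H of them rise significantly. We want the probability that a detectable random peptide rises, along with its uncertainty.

Suppose F original inserts are represented, and mutation before the split turns insert i into mᵢ near-identical sequences that pass filtering in every flask. If relatives share an outcome yᵢ, either zero or one, then H/N = Σmᵢyᵢ/Σmᵢ. A family holding a fifth of the sequences thus gives one draw a fifth of the weight. To restore equal weights, cluster by single linkage on mismatches at a stable cutoff, and score each family's most precise member. Then q = Σyᵢ/F, with standard error √[q(1 − q)/F]. Regressions likewise need families as their units.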